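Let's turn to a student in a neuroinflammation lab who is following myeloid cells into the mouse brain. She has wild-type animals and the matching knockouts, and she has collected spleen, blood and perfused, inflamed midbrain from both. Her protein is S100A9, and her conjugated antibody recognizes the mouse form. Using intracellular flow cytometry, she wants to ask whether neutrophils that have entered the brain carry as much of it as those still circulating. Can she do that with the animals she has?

Yes, she can. Some of you are hesitating because you know what can happen with Lrrk2. That protein is scarce in mice, with cultured macrophages holding something like a fifth of what ours do. A perfectly good antibody can leave the wild-type peak sitting on top of the knockout peak, so you order BAC transgenic overexpressers to bring the level into range.

But look at what she is staining. S100A9 is among the most abundant proteins in the neutrophil cytoplasm, in mice as well as in people. She has plenty of target, and an overexpressing line would only add expense and possibly change the biology.

So she does the usual thing. She stains the surface markers, fixes, permeabilizes and adds her titrated antibody. She gates live cells positive for CD45, CD11b and Ly6G. In each tissue, she takes the wild-type median and subtracts the median of knockout neutrophils processed alongside. Then she compares brain with blood, mouse by mouse, and she has her answer at native expression levels.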